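Would watching more hamsters help if none were ready to hibernate? Syrian hamsters with plenty to eat take months to enter torpor, even in cold, short days. Gradual food restriction after acclimation brings it on weeks earlier. Where a behaviour depends on a prompt, enlarging a brief, unprompted study mostly collects more zeros.

Exercise.

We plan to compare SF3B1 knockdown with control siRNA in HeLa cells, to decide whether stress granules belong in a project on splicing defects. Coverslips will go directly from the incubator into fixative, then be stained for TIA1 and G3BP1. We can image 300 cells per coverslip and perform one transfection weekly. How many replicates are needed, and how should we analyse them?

Solution. Before counting replicates, ask whether the control displays the behaviour at all. If its trigger is absent, a reduction cannot be measured with any sample size. Cells taken from the incubator are like hamsters with ample food, and almost none will contain granules. A tidy null result would wrongly remove granules from the project, while stray puncta could suggest the opposite of the true effect.

Splicing inhibition suppresses canonical stress granules, as becomes apparent under challenge. Give each weekly transfection four groups: control and knockdown, each with and without 0.25 mM arsenite for 30 minutes before fixation. Begin with three independent experiments, and use their variation to judge whether more are needed. Compare percentages of positive cells between the stressed groups, and nest granule areas within experiments. Define what counts beforehand, using eIF3b, eIF4B and RPS6 enrichment together with sensitivity to cycloheximide and ISRIB. Madrasin puncta fail those checks despite containing TIA1 and G3BP1, so keep any similar objects out of your stress granule totals.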